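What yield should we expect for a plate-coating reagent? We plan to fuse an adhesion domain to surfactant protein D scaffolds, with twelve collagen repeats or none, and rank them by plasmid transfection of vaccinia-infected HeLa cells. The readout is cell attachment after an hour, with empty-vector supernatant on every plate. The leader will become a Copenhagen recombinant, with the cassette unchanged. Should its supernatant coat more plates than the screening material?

Background attachment from other proteins in the medium is the obvious concern, but your empty-vector wells will measure that. Less obvious is that the gene changes address between selection and use. A move like that needn't affect all candidates equally, and a potent protein made sparingly can give a weaker supernatant than a modest one made abundantly.

Genomic insertion usually raises expression, so ordinarily I would say yes. However, collagen-bearing versions of this scaffold can top the plasmid ranking and then be made poorly by the recombinant, well behind a collagen-free version with a flexible linker. This is unexplained, and only a suspicion for an adhesion domain. If your leader contains collagen, you may coat fewer plates than you expect and never learn that a runner-up would have done better.

Put a collagen-free design with a linker into the screen, and make a recombinant of the best collagen-free candidate at the same time as the leader. Tentatively expect it to express better, though no conversion factor exists. Run both infections at equal multiplicity, harvest together, and titrate them beside saved screening supernatants to see whether the ratio between designs shifts. Base your choice and your plate count on how far each recombinant's supernatant can be diluted while giving the same unsaturated attachment signal.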